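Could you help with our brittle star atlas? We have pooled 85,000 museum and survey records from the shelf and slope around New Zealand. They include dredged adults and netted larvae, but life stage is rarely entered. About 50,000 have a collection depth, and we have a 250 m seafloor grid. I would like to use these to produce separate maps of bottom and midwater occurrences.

Allow for roughly 25,000 of those records plotting beneath the grid, especially on the shelf. Dredged adults come from the very boundary you are testing, so automatic deletion could strip out good specimens and leave a tiny bottom group. That allowance may not transfer to brittle stars, since results vary among collections. Check a random batch before settling on it.

1. Divide the region at 500 m. Remove records located in the shallow zone that claim depths beyond 500 m. Expect very few.
2. Mark undepthed specimens and assign their zones from coordinates for the overall atlas.
3. For the others, find d = collection depth − grid depth, with downward positive. Let t reflect reported depth accuracy. Map |d| ≤ t as bottom and d < −t as midwater. Retain d > t as unresolved, and tally points lacking a pixel apart.
4. Try several values of t and see where known dredged adults land.

Publish the counts from steps 1 and 3 separately, because passing the zone test says little about agreement with individual pixels.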